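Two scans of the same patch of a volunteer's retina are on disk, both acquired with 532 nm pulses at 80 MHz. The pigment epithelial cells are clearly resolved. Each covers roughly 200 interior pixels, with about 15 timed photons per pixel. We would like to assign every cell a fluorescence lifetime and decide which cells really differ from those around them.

Routine software fits 5 × 5 kernels, whose 375 photons barely sample the slow decay. If a fraction p arrives late, N photons supply Np late counts, with relative noise 1/√(Np). Taking p = 0.01 for illustration, a kernel gets about four, while a 3,000-photon cell gets thirty.

Hence, combine each complete cell's raw histograms into h(t), without its one-pixel edge. Fit a maximum-likelihood biexponential, requiring 300 photons, to obtain τm = a₁τ₁ + (1 − a₁)τ₂.

Expect longer values than kernels give, and never mix the two. The tail explanation is unproven and other groups' findings vary, so measure the paired difference yourself. Thin cells randomly to 375 photons to see whether τm drops, and try a second estimator.

Even thirty late photons constrain separate components poorly. However, an average of N sines or cosines has variance at most 1/N. Therefore, distinguish cells by the phasors g = Σh(t)cos(ωt)/N and s = Σh(t)sin(ωt)/N, with ω = 2π × 80 MHz, confirming differences in the second scan.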